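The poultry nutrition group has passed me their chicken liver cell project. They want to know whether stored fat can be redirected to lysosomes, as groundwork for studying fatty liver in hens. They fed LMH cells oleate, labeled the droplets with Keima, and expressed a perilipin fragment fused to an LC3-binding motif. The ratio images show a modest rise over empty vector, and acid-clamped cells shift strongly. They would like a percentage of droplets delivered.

I cannot yet read a modest shift as modest delivery. Lysosomes packed with lipid may become less acidic, leaving Keima only partly shifted in precisely the cells where the fusion works. Clamping overrides that difference. The evidence is mostly from engineered tethers and uncalibrated pH dyes, and I do not know whether chicken cells behave alike, so I need to check.

First I will replace empty vector with a fusion that cannot bind LC3, matched for expression, because the perilipin fragment alone may increase fat storage.

Then comes the decisive measurement. In both groups I will collect stacks with spectrally separate lipid stain and tagged LAMP1, and mark droplets that are wrapped on every side. They count as delivered even without LysoTracker signal, since that dye also needs acid.

After outlining droplets on the two Keima channels added together, I will subtract background and take I560/I440. The 99th percentile in neutralized cells gives me one threshold for everything, which I will draw on complete histograms. For each group, s is the share of wrapped droplets passing it, b the share of free droplets passing, and p the overall share. Their percentage is 100 × (p − b)/(s − b). High s in both groups would justify plain thresholding, while s barely above b would leave me relying on the LAMP1 counts. If LAMP1 labeling fails, I can report only an acidified fraction.

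To compare acidity around wrapped droplets, I will build a pH 4.5–7.5 calibration curve. I will not adjust brightness as though everything sat at 4.5, or use starvation as a tiebreaker, since it boosts autophagy and acidity together.

Finally, fat may have arrived and left. I will measure LAMP1 on unpermeabilized cells, plus cell and medium triglyceride after roughly six hours without serum. Liver cells can also secrete lipoproteins, so I will test whether deleting TRPML1 or SYT7 removes any extra release. If it does, my percentage understates total delivery.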